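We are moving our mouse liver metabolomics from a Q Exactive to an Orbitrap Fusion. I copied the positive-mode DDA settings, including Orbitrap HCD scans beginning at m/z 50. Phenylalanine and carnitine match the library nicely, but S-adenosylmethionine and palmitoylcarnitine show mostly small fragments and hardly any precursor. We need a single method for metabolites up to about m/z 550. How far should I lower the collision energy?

Leave the energy where it is until you have tried a first mass of 85. On a Fusion, ions heavier than roughly five times the first mass are detected poorly, probably through inefficient transmission. Your inherited setting puts that point near m/z 250. Phenylalanine and carnitine fit underneath it, whereas larger compounds lose their upper peaks and look overfragmented.

Reports from other labs are mixed, so let standards decide. Run phenylalanine, glutathione and palmitoylcarnitine from 50, 70, 85 and 100 without changing energy or fill settings. Compare raw intensities of the large fragments and intact precursor. If they recover, the scan range was responsible. Use the lowest start that keeps the peaks you need. A start of 85 should serve to around 425, and for an essential fragment well beyond that, try its m/z divided by five.

You will give up ions such as m/z 70, 72 and 84, so acquire those separately from 50 for small precursors. Now adjust energy, aiming for a precursor at about 15–45% of the base peak.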